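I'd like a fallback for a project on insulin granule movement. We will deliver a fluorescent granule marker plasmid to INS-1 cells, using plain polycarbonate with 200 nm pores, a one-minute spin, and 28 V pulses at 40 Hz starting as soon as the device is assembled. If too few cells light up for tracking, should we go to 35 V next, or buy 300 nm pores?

Both of your options drive the system harder while assuming that the freshly made contact is sound. When two things have only just been pushed together, though, the limiting factor may be whether they cling to each other. Extra power across a leaky junction can add damage and leave the leak in place.

For you, that junction is the underside of each cell, which gets only the assembly time to settle over the openings. A low count would tempt you to blame weak pulses or narrow pores, and you could spend weeks on harsher conditions. The 300 nm pores are known to kill more cells.

Change the surface first, preferably before the initial run. Spinning INS-1 cells down doesn't overcome an unsuitable one: plain polycarbonate gives very little delivery, as do its polyvinylpyrrolidone and fibronectin versions. Alumina is dramatically better, probably because early adhesion tightens the seal.

Stay at 28 V and 200 nm, and add around 12 nm of alumina by atomic layer deposition at 90 °C. Compare plain and coated membranes with labelled plasmid at your normal timing. Before touching the voltage, also watch spare cells on each for about five hours. Clumping on the plain membrane, with individual spreading on alumina, would support poor adhesion as the problem.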